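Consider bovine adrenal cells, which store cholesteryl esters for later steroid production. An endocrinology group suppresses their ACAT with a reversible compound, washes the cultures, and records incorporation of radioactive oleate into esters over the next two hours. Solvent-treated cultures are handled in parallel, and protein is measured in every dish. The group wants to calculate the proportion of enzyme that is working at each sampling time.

Write the esterification rate as v = kE × f(C), where k is a catalytic constant, E is active enzyme per milligram of protein, and f(C) describes the response to nearby cholesterol. Dividing treated by control gives:

R = (E_treated/E_control) × f(C_treated)/f(C_control).

Only the first factor represents recovery. Inhibition leaves cholesterol unconsumed around ACAT, pushing the second above one. If that factor were three, half-recovered enzyme would read as 150% of control. Normalizing to whole-cell cholesterol fails because C is local.

To cancel the second factor, impose the same saturating C on both samples. Dissolve the cells in buffer with 2.5% CHAPS and 1 M KCl, then disperse 10 µL in 100 µL of micelles containing 11.1 mM phosphatidylcholine, 9.3 mM taurocholate and 1.8 mM cholesterol. Supply radioactive oleoyl-CoA for ten minutes at 37°C and count the TLC-purified ester. The ratio of blank-corrected rates per milligram now estimates E_treated/E_control.

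This assumes that rates are linear and that preparation preserves inhibition. Both need checking in adrenal material, the latter with unwashed, dosed cells. If R still exceeds one, examine cholesterol saturation and enzyme abundance.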